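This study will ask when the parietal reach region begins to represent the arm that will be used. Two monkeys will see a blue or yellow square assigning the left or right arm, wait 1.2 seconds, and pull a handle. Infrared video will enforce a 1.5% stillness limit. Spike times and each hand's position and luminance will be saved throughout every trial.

Because movements below the limit could mimic a selection signal, we will analyze behavior first. For each monkey, cross-validated linear discriminant analysis will predict the assigned arm from accepted trials' motion, referenced before the square and spanning cue and delay. Shuffled labels will define chance. We will then check whether early neural tuning occurs in any monkey whose motion is uninformative, and base planning claims only on such animals. Tuning accompanied by predictive motion will be reported as possibly movement-related. Without electromyography, isometric contraction will remain unexcluded.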